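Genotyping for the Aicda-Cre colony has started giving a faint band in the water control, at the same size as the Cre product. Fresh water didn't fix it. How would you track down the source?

It's most likely Cre amplicon carryover in your primers, mix or pipettes.

1. Run several blanks with all-new reagents, tubes and filter tips, using borrowed pipettes at a clean bench.
2. If they're clean, add back one old item at a time in triplicate, including lysis buffer and pipettes. Discard or clean whatever restores the band.
3. If they're still positive, reorder the primers, since the stocks may be contaminated.
4. If it persists, switch to Aicda-Cre allele-specific primers that can't amplify the old product.

Meanwhile, wipe benches and pipettes with fresh 10% bleach, then water, and keep gel-loading pipettes away from PCR setup. Retest recent faint positives from fresh biopsies alongside a known wild type, as they may be Cre-negative.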